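Under the electron microscope, a reversed DNA replication fork has four arms instead of three. When the nuclease inhibitor mirin makes such forks more numerous, they are presumed rescued from degradation. But mirin also affects a competing restart pathway, possibly steering additional forks into reversal.

In airway cultures, S0859 lowers electrical current by blocking bicarbonate uptake, but initially raises it, probably by activating chloride channels. Early inhibition is thus underestimated. A drug's side action can enlarge or shrink its apparent main action, depending on which way it pushes.

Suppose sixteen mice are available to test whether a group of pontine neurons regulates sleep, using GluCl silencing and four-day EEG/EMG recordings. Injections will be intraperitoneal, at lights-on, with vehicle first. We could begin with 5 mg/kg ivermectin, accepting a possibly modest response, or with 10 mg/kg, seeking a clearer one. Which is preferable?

This design also equates a drug's total effect with one action. At 10 mg/kg, ivermectin promotes waking and suppresses NREM and REM sleep even without functional GluCl. It would exaggerate a sleep-promoting role, as mirin may exaggerate degradation, or conceal a wake-promoting one, as the airway transient conceals inhibition.

Prefer 5 mg/kg. Sparse evidence places it between the disruptive dose and 2.5 mg/kg, which leaves sleep unaffected despite both subunits. Give half the mice only the β subunit, and check against a 24-hour baseline that their sleep holds steady for at least 48 hours after dosing. Verify silencing in two-subunit animals, then estimate its effect as the difference between the groups' ivermectin-minus-vehicle changes.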